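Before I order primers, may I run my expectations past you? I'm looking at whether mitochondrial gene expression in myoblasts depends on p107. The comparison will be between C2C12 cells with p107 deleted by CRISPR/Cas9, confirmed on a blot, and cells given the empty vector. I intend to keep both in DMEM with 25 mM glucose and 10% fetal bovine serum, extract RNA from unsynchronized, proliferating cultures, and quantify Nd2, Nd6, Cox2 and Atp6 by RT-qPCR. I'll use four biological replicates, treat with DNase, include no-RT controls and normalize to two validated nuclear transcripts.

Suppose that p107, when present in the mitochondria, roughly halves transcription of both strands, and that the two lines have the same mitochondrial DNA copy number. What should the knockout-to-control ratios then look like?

Let me start with the arithmetic. If p107 halves transcription, removing it doubles the rate. With equal mitochondrial DNA copy number and unchanged RNA turnover, steady-state transcript levels should follow. Nd2, Cox2 and Atp6 come from heavy-strand transcription and Nd6 from the light strand, so all four should move together. Ordinary RT-qPCR won't fully separate Nd6 from its antisense RNA, but that doesn't alter the prediction when both strands change equally.

Since p107 is a cell cycle regulator, I do wonder whether the unsynchronized cultures could differ enough in phase distribution to distort this. Suppose, generously, that the knockout moves 15% of the cells from G1 into S/G2, and that those cells have 50% more mitochondrial RNA relative to your reference transcripts. That shifts the culture average by only roughly 6%, or about a tenth of a PCR cycle. To mimic or erase a twofold effect you would need a wholesale redistribution and a very large difference between phases. Both lines are proliferating in the same medium, with Rb and p130 still present, so I wouldn't expect that, and I wouldn't synchronize them.

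The size of the effect does depend on how much of the control population has p107 in its mitochondria. If essentially all of it does, the ratio is 1/0.5, or 2. If only half does at any moment, it is 1/0.75, or about 1.3. That changes the magnitude but leaves the direction alone. Your DNase treatment and no-RT controls cover the mitochondrial DNA that these intronless targets would otherwise pick up.

So go ahead and order the primers. Expect knockout-to-control ratios above 1 and similar for all four genes, at about 2 if the halving applies across the control culture. That corresponds to a ΔΔCt near −1, with the knockout coming up about one cycle earlier after normalization.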